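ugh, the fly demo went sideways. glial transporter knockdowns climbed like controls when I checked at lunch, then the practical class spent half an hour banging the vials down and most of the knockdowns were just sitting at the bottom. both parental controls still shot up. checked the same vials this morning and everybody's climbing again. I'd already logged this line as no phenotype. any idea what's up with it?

Your class may have found the phenotype for you. It looks like a reversible, activity-dependent defect: the knockdowns have enough transporter for a quick climb, but their glia can't keep up with transmitter or ion handling under repeated stimulation. Both parental controls coping points to the knockdown, so change the log to "normal at baseline, impaired after repeated banging, recovers overnight, needs repeating."

There are three possibilities worth separating, in this order:

1. They may run down with repeated effort. Tap them down every 30 seconds for 30 minutes, filming the fraction that passes 8 cm in 10 seconds. A progressive decline in flies that stay upright would fit, and that curve becomes your assay.

2. They may be bang-sensitive, meaning that mechanical shock triggers seizures and temporary paralysis. This is the quickest check, so do it first. Vortex rested flies in an empty vial at full speed for 10 seconds and look for flies on their backs, twitching or buzzing. If you see that, score time to stand.

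3. The room or the students' hands may have warmed them enough to expose a heat-sensitive defect. If neither mechanical test works, try half an hour at about 30°C without banging.

Use five or six coded vials of ten flies per genotype, matched for age and sex, with both parental controls and an unbanged set tested at the same time of day. Allow at least 24 hours after CO2, and drop all genotypes together in one rack from a fixed height so they get equal force. Retest at 5, 15, 30 and 60 minutes and the next morning, since recovery time may be your cleanest readout.

If nothing reproduces it, replay the practical in the same room with flies of the same age. If it holds, confirm with a second, nonoverlapping RNAi line, and give your other "no phenotype" lines the same treatment. Ask the students for phone videos too, as someone may have caught the collapse.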